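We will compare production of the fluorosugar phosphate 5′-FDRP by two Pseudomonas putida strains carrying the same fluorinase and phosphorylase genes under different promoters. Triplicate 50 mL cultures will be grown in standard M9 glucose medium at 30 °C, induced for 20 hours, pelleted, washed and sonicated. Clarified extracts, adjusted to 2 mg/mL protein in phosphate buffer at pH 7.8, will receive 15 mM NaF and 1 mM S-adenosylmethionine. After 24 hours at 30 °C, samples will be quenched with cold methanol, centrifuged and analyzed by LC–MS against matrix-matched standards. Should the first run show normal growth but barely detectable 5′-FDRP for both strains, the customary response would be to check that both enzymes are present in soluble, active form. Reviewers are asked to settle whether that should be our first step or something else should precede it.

Two strains failing together would point to something they share, so I need to ask whether anything could starve active enzymes or hide their product. Fluoride export through CrcB would be a serious candidate in living P. putida, as would poor uptake of S-adenosylmethionine. Here, though, both substrates are added after sonication. The fluorinase sits directly in 15 mM fluoride, with no compartment from which it could be expelled. Could calcium or magnesium from M9 tie up the fluoride? The cells are washed, so far too little should remain.

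Chloride competes at the fluorinase, but washing and dilution into phosphate buffer should keep it low. Any fluorinated nucleoside formed then meets the phosphorylase with abundant phosphate, its other substrate, at a reasonable pH and temperature. Host enzymes could consume S-adenosylmethionine or generate inhibitory S-adenosylhomocysteine, but nothing stated suggests that this would shut down a reaction supplied with 1 mM substrate.

The product does spend up to 24 hours among host phosphatases and possibly methionine salvage enzymes. Fluoride inhibits many phosphatases, although it would not necessarily prevent isomerization. Matrix-matched standards handle ion suppression but would not reveal that loss. Still, degradation is only a possibility, and an activity assay that follows the intermediate would help locate it anyway.

That leaves the enzymes themselves. Fluorinase is intrinsically slow, so modest soluble expression can mean very little product, and normal growth says nothing about induction or folding. Changing the promoter would not necessarily cure a translation or folding problem in the shared genes.

I am fairly confident that nothing needs to precede the customary step. I would first check that both enzymes are soluble and active, assaying fluorinase by formation of 5′-fluoro-5′-deoxyadenosine and phosphorylase by conversion of that intermediate to 5′-FDRP.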